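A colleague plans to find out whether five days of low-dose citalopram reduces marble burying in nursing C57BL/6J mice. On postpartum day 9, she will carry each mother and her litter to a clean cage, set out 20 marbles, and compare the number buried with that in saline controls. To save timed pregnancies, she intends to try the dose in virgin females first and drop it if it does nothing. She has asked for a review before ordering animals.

Testing mother and litter together is the usual way to limit stress, but it would hide the effect she wants. With pups present, these dams bury about one marble in 20, in a clean cage as well as at home. Even an effective drug would have almost nothing to reduce.

She should move each dam alone to 5 cm of sawdust and keep the pups warm in another room. After 30 minutes she should add the marbles, and 20 minutes later count those at least two-thirds covered. Saline controls need an identical separation. Since she is using day 9, she should first confirm, with five to eight untreated dams per condition, that removing the litter clearly raises burying.

The virgin screen would also mislead her. Citalopram at 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing, brings separated dams down to about the with-pups level, yet does not detectably change burying in virgins.

I recommend skipping that screen, judging the dose in dams, and reporting burying during pup separation.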